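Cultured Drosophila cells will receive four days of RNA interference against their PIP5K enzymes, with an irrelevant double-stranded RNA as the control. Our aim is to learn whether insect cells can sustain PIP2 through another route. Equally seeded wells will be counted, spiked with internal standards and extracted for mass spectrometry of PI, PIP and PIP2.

PI stability will be assessed first. Combined PIP5Kα/γ knockdown can lower PI in viable mammalian cells, and we cannot assume that fly cells are exempt. Matching declines would leave PIP2/PI flat and inflate PIP/PI, falsely suggesting an alternative route.

We will compare PI/internal standard within each experiment, using counts to account for growth. Ratios to PI will be accepted only if the confidence interval excludes a shift large enough to change our interpretation.

Otherwise, the endpoint will be standard-corrected lipid per cell. Replication for 80% power will be estimated as 16 × (CV/d)² per group, where CV is the control coefficient of variation and d is the fractional loss. Noise twice the size of the loss would demand about 64 replicates. An unresolved effect will be declared undetermined.

We will then titrate two PIP5K inhibitors for approximately 30 minutes, verifying activity against the fly enzymes, solubility and steady PI, and allowing for shared off-target effects. Compensation will be investigated only where PIP2 abundance is demonstrably sustained.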